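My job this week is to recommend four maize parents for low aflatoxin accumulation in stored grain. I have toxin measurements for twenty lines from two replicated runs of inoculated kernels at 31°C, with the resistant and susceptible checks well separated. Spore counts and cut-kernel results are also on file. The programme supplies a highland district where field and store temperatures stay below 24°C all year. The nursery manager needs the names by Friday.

Ranking the lines on their 31°C toxin values is the natural first move. It can mislead when grain gets hot, because resistance may vanish around 35°C while the fungus keeps making toxin, and parents for such places need a second, hotter screen. Our fields and stores stay below 24°C, so that concern does not apply. I will compare log toxin among lines, allowing for run, check the leaders against their spore counts and cut-kernel results, and send the best four names on Friday.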